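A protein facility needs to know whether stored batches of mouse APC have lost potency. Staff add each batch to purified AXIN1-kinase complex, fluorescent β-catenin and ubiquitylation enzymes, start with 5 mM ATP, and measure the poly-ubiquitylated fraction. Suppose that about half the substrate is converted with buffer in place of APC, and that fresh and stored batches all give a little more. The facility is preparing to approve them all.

Question 1: Are the batches demonstrably equivalent?

No. The AXIN1-kinase complex converts half unaided, capping stimulation at twofold and obscuring partial losses.

Question 2: What should change?

Add about 5 µM CHIR-99021 to every tube, including the buffer reference, and stop at 30 minutes. Partial GSK3 inhibition hits APC-free reactions hardest, potentially stretching stimulation to roughly sixfold.

Question 3: Is that dose guaranteed to work?

No, it has little testing behind it. Titrate 0 to 20 µM, choosing the largest ratio of fresh APC to buffer that leaves measurable background and unspent substrate.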